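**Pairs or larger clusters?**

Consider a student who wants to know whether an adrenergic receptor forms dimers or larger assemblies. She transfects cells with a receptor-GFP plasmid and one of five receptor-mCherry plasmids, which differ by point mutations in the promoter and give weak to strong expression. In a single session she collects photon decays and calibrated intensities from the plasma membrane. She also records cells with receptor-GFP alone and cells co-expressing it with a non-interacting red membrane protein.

Match the reference to the donor protein, which here means using the receptor-GFP cells for all five conditions. Separate references are needed when the donor fusion differs in amino acid sequence, since even a remote substitution can shift its lifetime as much as FRET does. Promoter mutations on the acceptor plasmid change only how much acceptor is made. The donor is identical throughout, so the analysis proceeds normally.

1. Obtain the amplitude-weighted lifetime τD from the donor-only membranes and τDA from each co-transfection, with the same settings. Calculate E = 1 − τDA/τD.

2. Determine actual expression from the intensities. The series should cover a broad span, such as 1:1 to 1:40 donor to acceptor. Select cells with low surface density, and check that their transfer exceeds that of the non-interacting control at comparable acceptor levels.

3. Pool the membrane photons at each acceptor level, since per-cell average lifetimes cannot support the remaining steps. Normalize the decays and divide the donor-plus-acceptor curve by the donor-only curve to give ε(t) = fDA(t)/fD(t).

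4. Fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), allowing for the instrument response. Each xᵢ is the fraction of donors transferring at rate kᵢ, and the plateau estimates the fraction without detectable FRET. Add components only when the residuals demand them.

5. Compute the efficiency of the active donors, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, and plot it against acceptor fraction. Pure dimers give a growing active fraction with roughly constant efficiency, because each donor has only one partner. If efficiency climbs and crowding has been excluded, donors probably have several acceptors nearby, which suggests larger oligomers.

6. Seek independent support, for example from co-immunoprecipitation. Any exact subunit count remains dependent on the model.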